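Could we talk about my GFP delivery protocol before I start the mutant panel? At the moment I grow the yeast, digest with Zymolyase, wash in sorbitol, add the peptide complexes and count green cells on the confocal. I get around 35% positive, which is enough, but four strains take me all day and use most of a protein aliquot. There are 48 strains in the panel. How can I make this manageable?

First, try dropping the Zymolyase and sorbitol steps. Xfect delivers protein into intact S. cerevisiae and C. utilis about as well as into spheroplasts, though other peptides or strains may differ. Then move to 96-well plates and read by flow cytometry, which cuts both handling time and protein use.

Grow the strains in deep-well blocks, dilute to matched OD and harvest below OD600 1. Wash with a multichannel, spinning at about 500 g for five minutes. Deliver in 20 to 25 µL, keeping your current cell and complex concentrations and using one master mix. Sixteen strains in duplicate, with a no-peptide well each, gets you through the panel in three runs. Include wild type on every plate.

Add propidium iodide to exclude dead cells and collect 10,000 events. Flow also counts surface GFP, so include a heparin or brief trypsin wash. Without a cytometer, use a glass-bottom plate coated with concanavalin A, automated imaging and CellProfiler.

Pilot this on your usual four strains with and without digestion, checking by confocal that the GFP is inside. Try the intact cells in salt-free 10 mM MES, pH 6.0, which may improve uptake. Then test full, half and quarter complex dose, and take the lowest that stays near 35%. Pool enough protein for the whole panel and save the confocal for confirming hits from fresh cultures.

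If you do need digestion, keep the samples in sorbitol. Mutants can digest at different rates and so look like delivery hits. Check each by diluting a little digest into water and into sorbitol and comparing OD600.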